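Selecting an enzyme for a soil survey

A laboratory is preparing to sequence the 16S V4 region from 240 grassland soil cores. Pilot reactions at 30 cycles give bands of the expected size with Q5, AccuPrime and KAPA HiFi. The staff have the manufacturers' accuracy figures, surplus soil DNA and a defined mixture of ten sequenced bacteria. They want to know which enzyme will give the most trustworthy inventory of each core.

Accuracy figures cannot settle this choice, because they describe misincorporated bases. Mixed templates also yield chimeras, which arise when a partial product is extended on a related gene. Q5 can copy bases more accurately than AccuPrime while producing several times as many chimeras. Software treats the two faults unequally: denoising removes about nine tenths of base errors, but many chimeras escape detection.

The laboratory should amplify the defined mixture and several soils with each enzyme at 30 cycles and below. From the ten organisms' sequences, it generates all two-parent chimeras. A read from the mixture is flagged if it lies at least three bases closer to a chimera than to any reference.

Chimera percentage = 100 × flagged reads / total reads.

Base errors are scored on the remainder, before and after denoising. The preferred enzyme combines few chimeras with low denoised error and adequate soil yield, at the lowest workable cycle number. KAPA HiFi and AccuPrime are promising, but the evidence is limited and performance may vary with buffer and cycling, so the local measurement decides.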